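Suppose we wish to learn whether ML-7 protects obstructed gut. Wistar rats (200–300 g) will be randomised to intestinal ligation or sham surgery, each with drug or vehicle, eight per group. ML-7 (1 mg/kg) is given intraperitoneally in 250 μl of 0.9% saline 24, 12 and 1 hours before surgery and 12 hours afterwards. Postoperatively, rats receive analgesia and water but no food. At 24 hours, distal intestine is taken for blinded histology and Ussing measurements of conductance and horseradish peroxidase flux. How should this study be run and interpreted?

Conductance reports ion movement across the wall, while the peroxidase assay reports enzyme activity reaching the serosal bath. Injured gut contains leukocyte peroxidases and blood, which could mimic tracer passage. To explain a drug effect, however, their release would have to rival the tracer signal and differ with treatment. With rinsed tissue and flux calculated from accumulation over time, this is probably a minor background. A pre-tracer sample and some chambers without tracer will measure it, and it cannot affect conductance or histology.

Repeated injections could irritate the peritoneum, but 250 μl is only about 1 ml/kg, too little to provide meaningful resuscitation or be likely to injure the bowel. Vehicle animals receive the same four injections, so these cannot plausibly create a difference between drug and vehicle. Food withdrawal and analgesia are likewise shared.

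The study can be run as planned. Tissue should come from a fixed distance above the ligature and the matching site in shams, be mounted promptly in warm oxygenated buffer, and be measured over the same interval. The key test is whether ML-7 reduces the difference between obstruction and sham, meaning the interaction between surgery and treatment. An ineffective drug would leave both obstructed groups similarly damaged and leaky. Lower conductance and flux with better histology would show protection at 24 hours by a regimen begun before obstruction. Treating established obstruction, or attributing the benefit specifically to epithelial myosin light chain kinase, would require further evidence.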